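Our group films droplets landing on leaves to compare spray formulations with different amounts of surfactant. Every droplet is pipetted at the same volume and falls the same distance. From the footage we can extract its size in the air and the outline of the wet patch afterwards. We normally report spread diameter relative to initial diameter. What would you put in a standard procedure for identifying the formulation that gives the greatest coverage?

Make the settled patch area, A, your ranking measure, and read it at a fixed time while keeping volume and height equal. When you need a ratio, compute Dₗ = (6V/π)^(1/3) from the dispensed liquid volume V and report √(4A/π)/Dₗ.

The reason is that surfactant-rich droplets are more liable to leave a pipette with air inside. Their filmed diameter is then inflated, which can push your usual ratio down even when more leaf is wetted. This rests on limited observations, so include a check for bubbles and compare filmed diameters with Dₗ.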